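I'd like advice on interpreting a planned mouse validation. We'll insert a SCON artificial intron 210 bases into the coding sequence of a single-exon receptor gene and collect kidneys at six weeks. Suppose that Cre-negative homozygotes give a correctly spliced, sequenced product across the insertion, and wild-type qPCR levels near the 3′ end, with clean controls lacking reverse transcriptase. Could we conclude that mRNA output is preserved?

You are adding a splice donor and counting transcripts somewhere else, which can mislead when the donor finds an unintended partner. In a gene with further exons, SCON can splice to the next one and discard the rest of its host exon, while distant qPCR still looks normal. Findings differ between labs, so such alleles need a check of the junction between the host exon and the next.

That route requires a native acceptor downstream, however, and your gene has only one exon. There is no next exon to join, so this skipping isn't expected. Your sequence would show correct removal of the cassette, and your qPCR would show normal abundance. Provided that the same RT-PCR shows no appreciable band 189 bases longer from a retained cassette, you could conclude that kidney mRNA output is preserved, within the assay's precision. Proceed with the Cre cross.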